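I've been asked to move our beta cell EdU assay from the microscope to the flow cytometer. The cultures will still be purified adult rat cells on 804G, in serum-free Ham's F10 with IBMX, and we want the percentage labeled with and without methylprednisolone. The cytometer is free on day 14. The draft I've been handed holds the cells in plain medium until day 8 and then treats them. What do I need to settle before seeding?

My main concern is those eight untreated days. The cells lose their proliferative response to this steroid by day 6, whatever instrument reads them. They would pass my viability gate and show no increase in EdU, and I might blame the new assay or the drug. Continuous exposure from day 1 keeps DNA synthesis high for two weeks, so the booking can stay. I'll start 1 µM methylprednisolone and vehicle on day 1, replenish every 72 hours, label with 10 µM EdU on days 11–14, and then harvest.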